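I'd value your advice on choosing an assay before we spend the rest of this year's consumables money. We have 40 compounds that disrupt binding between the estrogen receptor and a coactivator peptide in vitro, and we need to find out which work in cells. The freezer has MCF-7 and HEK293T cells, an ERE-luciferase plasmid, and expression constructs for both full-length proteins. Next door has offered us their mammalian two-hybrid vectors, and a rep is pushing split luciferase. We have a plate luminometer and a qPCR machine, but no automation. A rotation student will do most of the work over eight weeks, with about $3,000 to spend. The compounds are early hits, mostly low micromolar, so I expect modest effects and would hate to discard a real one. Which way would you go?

I'd screen with ERE-luciferase in MCF-7, then confirm by qPCR. You already own the essentials, and endogenous receptor and coactivator give weak compounds a good chance. Leave out the expression constructs, since excess coactivator can outcompete a modest inhibitor.

Spend two weeks establishing the assay. Keep cells in phenol red-free medium with 5% charcoal-stripped serum for three days, transfect in bulk with reporter and a Renilla control at about 10:1, then seed 15,000 per well in 96-well plates. Sharing one transfection removes much of the noise. Titrate estradiol and choose a dose giving about 80% of maximum, often 10 to 100 pM. Aim for at least fivefold induction, with 100 nM fulvestrant as the inhibition control.

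In weeks three to five, test everything at 3, 10 and 30 µM for 18 to 24 hours, in triplicate on two separate days, with matched DMSO at 0.3% or less. That is about 16 plates if you avoid edge wells. Advance anything giving a repeatable, dose-related drop, even 20 to 25%, while checking raw Renilla and cell appearance for toxicity.

Use the remaining weeks to measure GREB1 and TFF1 transcripts for the best eight or so, which also exposes luciferase inhibitors. Retest the reporter at 100 nM estradiol too, because ordinary ligand competitors should lose potency while coactivator blockers largely retain it. Allow roughly $1,300 for luciferase reagents at reduced volumes, $800 for culture and transfection, and $600 for qPCR, leaving $300 spare.

If MCF-7 transfects poorly, use HEK293T with only 1 to 5 ng of receptor plasmid per well. Accept the two-hybrid vectors for checking that confirmed hits affect the interaction itself. Split luciferase is better for kinetics, but cloning and optimization would consume much of the rotation. Keep any biochemically strong negatives, as they may only need better permeability.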